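A microbiologist would naturally assume that a reference promoter should receive exactly the same treatment as the promoter under test. Yet the regulator LuxR, together with its inducer, can repress a standard reference by an unknown route, making the test promoter look too strong.

Yeast geneticists similarly trust a circular control plasmid when counting colonies to measure DNA repair. One carrying chromosome-end repeats can fail in a helicase mutant, probably because of those repeats, and dividing by its depressed count inflates repair. Both controls respond to something they were supposed to ignore.

**Exercise**

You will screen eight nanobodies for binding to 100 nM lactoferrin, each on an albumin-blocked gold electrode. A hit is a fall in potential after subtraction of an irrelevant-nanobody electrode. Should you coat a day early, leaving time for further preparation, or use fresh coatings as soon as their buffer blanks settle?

**Solution**

This control is also presumed indifferent to its treatment, and any response will enter every score. Protein contact corresponds to the inducer or the mutation. For reasons unknown, it can raise a blocked nanobody electrode's potential even when the protein rinses off. Buffer blanks give no warning, and subtraction could turn nonbinders into hits.

Coat early. You need not replace this control, because conditioning can quiet it while preserving binding. Leave every electrode overnight in 10 nM lysozyme in 1× PBS at 4 °C. Check that lactoferrin leaves spare controls within blank scatter, and inspect each trace before subtracting. Since different nanobody surfaces can shift in opposite directions, challenge each hit with unrelated proteins too.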